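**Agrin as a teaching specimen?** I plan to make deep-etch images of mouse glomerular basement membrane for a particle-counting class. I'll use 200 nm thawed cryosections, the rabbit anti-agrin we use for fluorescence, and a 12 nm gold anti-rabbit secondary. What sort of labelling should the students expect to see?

**Best answer.** You're sending a bulky probe into tightly packed material, and whatever a probe can't reach looks missing. In whole insect glands, the wall can keep out a lipid dye, so a cavity containing lipid appears empty in every specimen.

Your barrier is probably the cross-linked matrix. Expect too few particles to show a pattern, even with bright fluorescence, leaving students to conclude that agrin is rare.

Use three layers instead. After the primary, apply unconjugated goat anti-rabbit IgG, trying two to three hours at your fluorescent secondary's concentration. Wash, then add 12 nm gold anti-goat at about 1:15 for two hours. Block with IgG-free BSA, since this gold would bind goat serum, and titrate the bridging antibody against no-primary and no-bridge controls.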